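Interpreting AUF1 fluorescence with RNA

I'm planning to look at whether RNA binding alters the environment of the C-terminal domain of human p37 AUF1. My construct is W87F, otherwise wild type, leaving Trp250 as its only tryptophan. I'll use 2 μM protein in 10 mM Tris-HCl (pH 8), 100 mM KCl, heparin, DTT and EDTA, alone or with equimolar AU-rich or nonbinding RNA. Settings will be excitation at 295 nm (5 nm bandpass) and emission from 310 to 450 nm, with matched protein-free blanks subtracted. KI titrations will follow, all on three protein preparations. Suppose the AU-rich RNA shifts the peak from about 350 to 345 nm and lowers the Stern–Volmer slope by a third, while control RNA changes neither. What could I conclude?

Excitation at 295 nm selects tryptophan, so the signal reports on Trp250. A peak near 350 nm indicates a largely water-exposed residue, and a shift to 345 nm indicates somewhat less polar surroundings.

Could absorption by the RNA mislead you? RNA absorbs weakly at 295 nm, and a constant attenuation would neither move the peak nor alter F₀/F. The control RNA also changes nothing. A lower Stern–Volmer slope can partly reflect a shorter lifetime or repulsion of iodide by bound RNA, so it should not be read as exactly one third less exposure. Neither effect by itself explains the blue shift, however, and both measurements point towards modest shielding.

You could conclude that specific binding of AU-rich RNA alters the environment of the C-terminal domain around Trp250, leaving it slightly less polar and apparently less accessible to iodide, though still substantially exposed. Either a protein rearrangement or nearby RNA could provide that shielding.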